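A protease made in bacteria at 30°C can show a different turnover rate from the identical protease made at 37°C, even after affinity purification. The probable reason is that the preparations contain different shares of misfolded molecules, all counted as enzyme when protein is measured. We remind users that a concentration includes everything the assay detects, whatever is written on the tube.

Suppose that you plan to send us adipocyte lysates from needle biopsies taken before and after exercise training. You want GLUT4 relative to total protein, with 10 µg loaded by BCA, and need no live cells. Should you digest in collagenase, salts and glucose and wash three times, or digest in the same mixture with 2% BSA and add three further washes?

Your result depends on an assay that detects protein of any origin, so anything brought along will exaggerate the amount of sample. BSA would occupy the place of the misfolded protease, adding mass to the denominator. GLUT4 would read low, and a difference in carryover between visits could imitate or conceal a training effect. An enzymologist can respond by counting active sites, and you could similarly normalize to actin. That would only partly help, because antibodies can also bind albumin at 60–65 kDa, which is easily confused with GLUT4 at about 54 kDa.

We recommend the first route, since even three extra washes do not reliably clear BSA. Use 0.05% collagenase I for 45–60 minutes at 37°C, filter through 250 µm nylon, and wash in DPBS with 5 mM glucose, with no albumin anywhere. No yield penalty is apparent, but support for that is limited, so try both routes on one spare biopsy before sampling your participants.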